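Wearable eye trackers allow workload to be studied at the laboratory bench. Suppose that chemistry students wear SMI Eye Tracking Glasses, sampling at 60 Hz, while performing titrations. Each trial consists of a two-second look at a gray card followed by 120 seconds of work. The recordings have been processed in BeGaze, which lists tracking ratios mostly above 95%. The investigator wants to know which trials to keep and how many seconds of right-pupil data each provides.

It is tempting to read 95% of 120 seconds as 114 seconds of data. However, SMI's ratio subtracts nothing for time labeled as blinking, and its blink detector appears to have no upper duration limit. If the glasses lose the pupil for 40 seconds, that whole stretch may pass as one blink. A trial can thus score in the high nineties while lacking a third of one eye's data, and raising the cutoff guarantees nothing. After using the ratio to discard obvious failures, work from the samples.

First, export timestamps, diameters and event labels for both eyes, without smoothing or interpolation. Count the right-eye samples that have a positive diameter and no blink label, since the left eye may have fared differently. Then calculate:

Measured seconds = count ÷ 60

Coverage = measured seconds ÷ 120

Second, find the longest blink in each trial. Genuine blinks take a few hundred milliseconds, so rejecting trials with one over 5,000 ms is lenient. Inspect coverage as well, because many smaller gaps add up.

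Third, judge the gray-card baseline separately, since an error there affects every corrected value. A starting rule for two seconds at 250 Hz is at least 200 valid samples and no blink over 500 ms. The equivalent count at 60 Hz is 48.

Fourth, remove 100 ms before and after each blink, finish cleaning, and recount to obtain usable seconds. Report the median and minimum measured and usable seconds for retained trials, with the exclusions under each rule. Allow for substantial losses.

The evidence for this problem is limited and comes from remote trackers, so check its size on the glasses. Plot coverage against the ratio and, where they disagree, view both pupil traces with blink labels overlaid. Brief gaps in both eyes indicate blinking, while long or one-eyed gaps suggest lost tracking. Adjust the thresholds to your own distributions of coverage and blink duration.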